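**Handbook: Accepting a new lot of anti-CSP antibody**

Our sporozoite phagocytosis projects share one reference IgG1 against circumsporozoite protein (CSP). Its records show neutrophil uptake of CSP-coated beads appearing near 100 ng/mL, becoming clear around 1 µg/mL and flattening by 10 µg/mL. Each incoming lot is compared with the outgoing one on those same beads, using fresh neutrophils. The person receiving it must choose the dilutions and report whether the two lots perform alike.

Bead-derived doses mislead when they are carried over to live sporozoites, where a potent antibody may work at a few ng/mL. In this procedure the target remains the bead, so the recorded range applies.

1. Prepare eight threefold dilutions of each lot, from 30 µg/mL to about 14 ng/mL. This spans the known baseline, rise and plateau, whereas a series centered on low ng/mL would mostly measure background.
2. Opsonize and wash beads from a single coupling batch in the usual way, because changes in coating or handling could mimic a difference between lots.
3. Run both lots in duplicate on one plate with one donor's neutrophils, since phagocytic activity varies between people and days.
4. Include wells without antibody and with an irrelevant IgG1, so that nonspecific uptake can be recognized.
5. Fit both curves and compare their midpoints and plateaus. Accept the lot if the differences fall within normal assay variation.
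6. Label the values as bead results, since they describe potency on that target.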